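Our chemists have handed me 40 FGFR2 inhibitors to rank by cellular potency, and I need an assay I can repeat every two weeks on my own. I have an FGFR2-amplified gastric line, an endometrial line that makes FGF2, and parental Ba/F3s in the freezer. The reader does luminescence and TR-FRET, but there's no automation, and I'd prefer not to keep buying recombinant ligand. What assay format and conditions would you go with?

I'd run a 72-hour ATP luminescence assay, such as CellTiter-Glo, on the gastric line. Amplified FGFR2 typically signals without added ligand and drives growth, so you get a wide window with little pipetting.

1. Bank mycoplasma-free vials and keep to a fixed passage range.
2. Seed about 3,000 to 5,000 cells in 90 µL of complete medium in white 96-well plates, filling the perimeter with PBS. Check once that controls are still growing exponentially at the endpoint.
3. Next day, add 10 µL of 10x compound by multichannel. Use nine fourfold dilutions from 3 µM final, at a constant 0.1% DMSO.
4. Fit three compounds in duplicate per plate, leaving six wells for vehicle and full inhibition controls (1 µM infigratinib). That makes 14 plates, including a reference curve.
5. At 72 hours, equilibrate to room temperature, add reagent, shake for two minutes and read ten minutes later.
6. Fit four-parameter curves and rank by geometric mean IC50 over three runs. Aim for Z′ above 0.5 and a reference IC50 within threefold between runs. Treat twofold differences as ties.

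Prepare single-use DMSO dilution plates in one sitting, since diluting is the biggest chore.

Counterscreen once in parental Ba/F3 cells with IL-3, where similar potency flags off-target toxicity. WEHI-3B conditioned medium is a cheap IL-3 source.

Confirm the best compounds with phospho-FGFR2 TR-FRET after one to two hours of treatment. That becomes the better primary assay if toxicity muddies the ranking, though kits cost more. Engineering Ba/F3 cells with a TEL-FGFR2 fusion is worthwhile if the chemists later need resistance mutants. I'd skip the endometrial line, because making FGF2 doesn't establish FGFR2 dependence.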